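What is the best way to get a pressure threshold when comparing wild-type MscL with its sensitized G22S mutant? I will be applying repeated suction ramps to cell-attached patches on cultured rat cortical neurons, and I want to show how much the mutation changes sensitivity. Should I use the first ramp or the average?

Either can conceal the difference, because these patches respond in two ways. Partial responses are small bursts, with much the same threshold in both variants. Full responses are bigger, less noisy and snap shut on release, and G22S produces them at about 50 mmHg less suction.

Keep your later sweeps, as partial responses often appear to lead, although that order isn't firmly documented. If you ever want to evoke firing, examine partial responses and spiking. For sensitivity, sort sweeps blind by waveform and compare full thresholds, one value per cell.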